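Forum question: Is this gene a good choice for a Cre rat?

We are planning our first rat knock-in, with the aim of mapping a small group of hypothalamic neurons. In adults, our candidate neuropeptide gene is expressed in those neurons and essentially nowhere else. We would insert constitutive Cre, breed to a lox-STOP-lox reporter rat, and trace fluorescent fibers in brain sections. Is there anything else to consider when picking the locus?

Best answer: A Cre reporter shows every cell in which excision has ever occurred, together with all of that cell's descendants. Adult expression tells you only where the gene is active now. A few hours of Cre in an early embryo can therefore color an entire animal.

In mice, several drivers made from apparently restricted genes recombine broadly, and this happens even at a locus whose direct fluorescent reporter is selective in adults. That evidence comes from mice, but excision is just as permanent in rats, so assume the same risk.

1. Inspect public embryo RNA-seq one stage at a time, covering the oocyte, cleavage stages, blastocyst, implantation and early post-implantation. Where rat stages are missing, use the mouse ortholog as a rough guide. The later stages matter, since a mouse driver can leave blastocysts unlabeled and still mark virtually every cell by mid-gestation.

2. If you find transcripts, plan on broad recombination and change the design. For simply seeing the neurons, use a direct reporter. If you need permanent marking or deletion, the first thing to try is CreERT2 induced in adulthood. Include uninduced animals, because sensitive reporters can switch on without tamoxifen.

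3. For any Cre line you build, breed heterozygotes to the reporter and examine the very first litter, even if the RNA-seq was spotless. Transcript data cannot reveal leaky expression from an engineered allele.

4. Collect more than the hypothalamus. Take other brain regions, liver, kidney, muscle, skin and blood, and process Cre-negative littermates alongside.

5. Stain for the neuropeptide to establish which cells carry the label.

The cross costs one generation. It exposes broad recombination, although it neither dates nor repairs it.

Since your stated goal is only to see these neurons and their fibers, knock in a direct fluorescent reporter, and save the Cre line and its tissue survey for a project that needs recombination.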